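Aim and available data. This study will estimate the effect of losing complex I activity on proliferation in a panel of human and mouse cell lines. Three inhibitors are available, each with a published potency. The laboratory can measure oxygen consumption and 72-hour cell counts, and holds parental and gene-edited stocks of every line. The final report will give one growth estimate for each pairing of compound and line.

Dose selection. Published potencies will serve only to position titrations, since the required concentration can differ more than tenfold between models for one compound and hardly at all for another. A shared dose would confuse incomplete blockade with low dependence.

Every pairing will be titrated, with readings at baseline and after inhibitor, oligomycin, pre-titrated FCCP, and rotenone/antimycin A. Slowly entering compounds will be preincubated for 24 hours. With F as the FCCP rate and R as the rotenone/antimycin rate:

Residual maximal respiration = (F − R) treated / (F − R) vehicle.

The working dose will be the lowest giving a value near zero. Neither reduced growth nor absent basal respiration will qualify a dose, as both can precede complete blockade.

Specificity. Parental and isogenic NDUFS3 knockout cells will receive that dose for 72 hours with pyruvate and uridine. For each genotype:

Percent inhibition = 100 × (1 − treated fold growth / vehicle fold growth).

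Pairings that inhibit knockouts will be flagged as off-target. None will be excluded for concentration alone. Accepted doses must also eliminate pyruvate/malate-driven ATP synthesis in permeabilized cells while preserving succinate-driven synthesis.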